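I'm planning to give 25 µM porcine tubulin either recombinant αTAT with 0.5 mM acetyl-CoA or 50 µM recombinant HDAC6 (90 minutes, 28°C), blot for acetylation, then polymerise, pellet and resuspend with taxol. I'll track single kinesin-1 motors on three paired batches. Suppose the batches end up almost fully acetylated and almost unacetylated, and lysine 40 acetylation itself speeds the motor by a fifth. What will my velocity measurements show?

You should see kinesin moving about 20% faster on the acetylated microtubules in each of the three pairs. If it runs at 0.6 µm/s on the deacetylated ones, for example, expect about 0.72 µm/s on the acetylated ones. Because your batches are near the two extremes of acetylation, you should recover almost the whole effect.

The thing I'd ask myself is whether the treatments change anything else on the tubulin, since detyrosination and polyglutamylation affect the C-terminal tails that kinesin interacts with. For that to matter, one incubation would have to remodel a substantial share of those tails while the other left them alone. But αTAT transfers acetyl groups to lysine, and HDAC6 removes them. Neither cuts off the terminal tyrosine or adds or trims glutamate chains. Those reactions need separate carboxypeptidases or ligases, and the ligases also need ATP and free amino acid. There's little reason to expect meaningful amounts of such activity in purified recombinant enzymes. Porcine tubulin does come with plenty of tail modifications, but both halves of each pair inherit the same mixture, so that background cancels in the comparison. I wouldn't expect it to hide or exaggerate the effect.

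Would a fifth be large enough to see? Individual motors vary, perhaps by roughly 15 to 25%, so the two velocity histograms will overlap. With around a hundred runs per condition, though, the standard error of each mean is only about 2%, well below the shift. Day-to-day differences may move both means together, so compare within pairs and treat the three batches as your replicates.

Expect the acetylated distribution to sit consistently higher, with a ratio of mean velocities close to 1.2.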